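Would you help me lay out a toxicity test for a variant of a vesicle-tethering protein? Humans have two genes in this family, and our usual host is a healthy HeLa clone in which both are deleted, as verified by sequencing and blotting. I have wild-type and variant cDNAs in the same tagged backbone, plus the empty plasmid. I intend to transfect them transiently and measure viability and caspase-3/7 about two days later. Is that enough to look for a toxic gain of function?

Yes, that is the right design. The complication I check for in these assays is a host that lacks the test protein but retains a paralog. Ordinary HeLa cells, for instance, have JIP4, and overexpressed wild-type JIP3 kills them in a JIP4-dependent way that can conceal a harmful variant. Your clone has lost both members of the family you are studying, so there is no relevant paralog to knock down.

Here is how I would run it.

1. Seed the clone evenly into assay plates, with parallel wells for lysates. Include untransfected wells to show how much harm the transfection itself does, and medium-only wells for background.

2. The next day, transfect equal amounts of empty, wild-type and variant plasmid, using the same reagent ratio and DNA of similar quality.

3. Leave the mixtures on overnight, replace the medium, and give the cells a day to recover.

4. Read viability and caspase-3/7 activity. Subtract background, then divide each value by the empty-vector mean from that plate.

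5. Blot the lysates for the tag and a loading control. If the constructs differ in abundance, adjust their doses, keeping total DNA constant with empty plasmid, and repeat. More killing from more protein would not answer your question.

6. Repeat on separate days, counting each independent experiment as one replicate.

Wild type could still prove toxic for reasons unrelated to a paralog. That would not make the variant benign. In that event, try two lower plasmid doses, and move to inducible or endogenous expression if the constructs remain alike.

If wild type resembles empty vector and the variant clearly kills at matched expression, accept the three-way comparison and report it as support for a toxic gain of function.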